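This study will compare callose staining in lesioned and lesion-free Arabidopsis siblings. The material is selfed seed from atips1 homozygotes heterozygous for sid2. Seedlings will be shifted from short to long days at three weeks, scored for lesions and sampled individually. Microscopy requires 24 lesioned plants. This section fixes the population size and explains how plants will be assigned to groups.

Plan for one quarter of the plants to form lesions, and assign groups by SID2 genotype as well as appearance. The usual recessive expectation of three quarters is unsuitable because one sid2 allele can suppress atips1 lesions.

Population size will satisfy Np − 2√(Np(1−p)) ≥ 24, giving roughly 97.5% assurance. At p = 0.25, we will raise 140 plants, increasing the sowing to cover germination losses.

Because support for dominance is limited to one allele combination, we will verify it under our conditions. Single-mutant controls will share the family's lighting, photoperiod and transfer age. Counts will be tested against both 1:3 and 3:1. We will estimate lesion frequencies a, b and c for plants with zero, one and two sid2 alleles, and use p = a/4 + b/2 + c/4 to size any repeat. A value of b near zero, with reliably lesioned atips1 controls, will indicate dominant suppression.

Lesion-free heterozygotes and homozygotes will be analysed separately. Pooling them as double mutants would misclassify about two thirds of that group.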